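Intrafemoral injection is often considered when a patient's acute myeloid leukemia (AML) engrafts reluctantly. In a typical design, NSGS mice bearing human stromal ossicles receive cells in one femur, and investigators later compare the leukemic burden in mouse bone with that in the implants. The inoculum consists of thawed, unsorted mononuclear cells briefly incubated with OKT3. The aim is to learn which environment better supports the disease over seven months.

Use a tail vein instead of the femur whenever the anti-CD3 antibody OKT3 is the sole protection against patient T cells. Once the ossicles are 4–8 weeks old, treat the cells for 15–30 minutes with 1 µg OKT3 per million cells. Omit washing and administer 0.4–1.0 million per animal. Irradiation is unnecessary for ossicle colonization.

Placing cells in bone avoids homing losses, but carries the same hazard as placing them in an ossicle. A pretreatment adequate for intravenous delivery can leave T cells able to expand locally. Graft-versus-host disease may then force euthanasia months early, while a slow leukemia remains undetectable. Success with an aggressive sample offers little reassurance, because vigorous AML appears to hold surviving T cells down.

If femoral delivery is indispensable, first deplete T cells physically or purify the blasts. About 6 µg OKT3 per million cells is another option for bone, but should be piloted.

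This guidance rests on few samples, and findings differ among laboratories. Verify it through regular weighing and monthly staining that distinguishes CD3-positive cells from myeloid cells.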